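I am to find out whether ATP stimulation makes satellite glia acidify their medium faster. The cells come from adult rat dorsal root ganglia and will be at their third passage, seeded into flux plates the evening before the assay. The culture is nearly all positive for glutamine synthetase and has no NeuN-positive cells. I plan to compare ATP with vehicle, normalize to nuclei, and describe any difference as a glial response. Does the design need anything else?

Crediting acidification to glia would worry me in freshly dissociated adult rat ganglia kept overnight with cytosine arabinoside. There, neurons are only about a tenth of the cells, yet little acidification remains once they are washed out, so I would want washed sister wells before naming the source.

My passaged culture has no neurons, though, and hardly anything besides satellite glia. A washout would have nothing to remove, and no other population is there to claim the signal. I will run ATP against vehicle as planned and report the acidification as glial.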